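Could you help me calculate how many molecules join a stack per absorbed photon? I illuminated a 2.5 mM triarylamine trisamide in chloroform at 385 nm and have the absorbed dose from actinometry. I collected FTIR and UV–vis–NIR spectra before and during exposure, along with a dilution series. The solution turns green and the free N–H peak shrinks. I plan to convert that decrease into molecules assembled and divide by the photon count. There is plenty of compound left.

Treat the N–H decrease as a ceiling on new hydrogen bonding before you divide it by anything. Light oxidises these amines in chloroform, and each radical cation can alter the spectra of several molecules, apparently through mixed-valence association with neutral ones. A few percent of radicals can add roughly twenty points of apparent bonding, so your yield could be large even if no stacks grew.

1. Compute α = 1 − A/(cℓε), using the free N–H area A near 3433 cm⁻¹, total molecular concentration c and path length ℓ. Take ε, the integrated molar absorptivity, from fully dissociated, unexposed dilutions.

2. Use a spectrum taken just before exposure as your baseline. Keep a dark portion of matching age and thermal history, since these solutions can assemble unaided.

3. Follow the stack bands at 3290 and 1655 cm⁻¹ separately from the broad 3200 and sharp 1566 cm⁻¹ bands of oxidised species. These assignments rest mainly on kinetics in a narrow range of compounds, so check yours.

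4. Overlay normalised time courses of N–H loss, the 1566 cm⁻¹ band, absorption near 820 nm and radical content from EPR against TEMPO. If they coincide, oxidation may explain the loss. Subtracting the radical percentage would leave the affected neutral molecules uncorrected.

5. Report the initial α as an estimate and the final α and its increase as upper bounds, alongside the radical content.

6. Claim assembly only if both stack bands outgrow the dark control and a structural measurement, such as small-angle scattering, agrees. Measure promptly, because radicals decay.

For sample volume V, the quantity 3cVΔα divided by moles of absorbed photons gives at most the number of newly bonded N–H groups per photon. The true number could be zero, and your present data cannot turn it into molecules stacked.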